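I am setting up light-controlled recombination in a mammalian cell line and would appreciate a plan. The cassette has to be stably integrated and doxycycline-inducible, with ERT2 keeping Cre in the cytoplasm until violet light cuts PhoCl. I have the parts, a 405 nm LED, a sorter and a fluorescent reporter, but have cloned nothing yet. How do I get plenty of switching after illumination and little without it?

Domain order matters more than anything you tune afterwards. Begin the protein with full-length, untagged Cre, follow it with a single PhoCl, and finish with two ERT2 domains joined by roughly seven glycine and serine residues. You get two anchors that leave together after one cut.

It is tempting to put a cleavable anchor on each end, but that arrangement can change colour and still produce no recombination in a stable line. Needing two cuts may be responsible, although the evidence is slim and missing N-terminal Cre residues could also contribute. Using just one ERT2 lets too much Cre act in the dark.

Once the cassette is integrated, induce it, collect dim and bright green populations, and only then add your reporter. Try 2-10 nM doxycycline for 24 hours, since modest, short-lived expression limits leak. Remove the drug and start illumination straight away, using 0.5 mW/mm² for 30 seconds, three times at four-hour intervals.

Read the reporter on day five or six, including cultures given neither treatment and each treatment alone. Subtract the untreated fraction from both the doubly treated and doxycycline-only fractions, then divide the first by the second. Keep the highest ratio that supplies enough cells.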